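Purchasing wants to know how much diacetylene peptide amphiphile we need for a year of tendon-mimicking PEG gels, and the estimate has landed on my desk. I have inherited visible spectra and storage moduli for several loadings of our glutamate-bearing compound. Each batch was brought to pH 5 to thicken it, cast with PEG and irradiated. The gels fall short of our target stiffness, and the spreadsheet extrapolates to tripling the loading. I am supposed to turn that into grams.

That extrapolation could have us paying for a lot of monomer that never reacts. Every row comes from acidified material. Reducing the charge thickens these peptides but can also cut polymerization, seemingly because the molecules settle into a less reactive arrangement. I need to establish the right pH before pricing anything.

First, I'll make a fresh solution in salt-free water at pH 7 and accept that it will be runny. I'll compare it with pH 5 and 9, all near 5 mM, taking spectra over exposures from 30 seconds to an hour. Integrated absorbance over 400 to 700 nm will rank them, and the 640 to 530 nm ratio will show which has ordered, blue polymer. These are relative measures, so I can't calculate a fraction of wasted monomer from them. I'll refine around the leader. Neutral is only a lightly supported first guess, and any variants with more or fewer charged residues deserve their own screen.

Next, I'll rebuild the loading curve, starting from 50 mM in 10% multiarm PEG, with each stock already at the selected pH. I'll try a cationic cross-linker, added last, since opposing the fibers' charge may buy considerable stiffness without more peptide. After setting, the gels get irradiated under mineral oil for as long as the slowest needs to reach a steady modulus.

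Then I'll confirm the gain with readings before and after light at 1 Hz and 0.1% strain, including an unreactive control. I'll pick the lowest loading that meets the target after soaking in our working buffer, because saline can soften these gels severalfold.

Only then can I calculate grams as loading in mol/L times annual gel volume in liters times molar mass, allowing for peptide content and handling losses. A different sequence, salt content or lamp means screening again.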